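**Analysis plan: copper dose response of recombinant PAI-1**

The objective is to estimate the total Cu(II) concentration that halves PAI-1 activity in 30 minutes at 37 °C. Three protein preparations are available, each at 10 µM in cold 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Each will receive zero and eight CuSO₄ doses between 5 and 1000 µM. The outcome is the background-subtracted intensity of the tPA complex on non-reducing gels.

The primary estimate will come from reactions at 100 mM ammonium sulfate. Storage-strength salt suppresses copper inactivation and would probably push the midpoint from around 150 µM to beyond our highest dose. Stocks will therefore stay cold until challenge, when 40 µL will be mixed with 60 µL of pH-corrected 17 mM MOPS containing copper. We will normalise to identically incubated copper-free samples and interpolate 50% against log dose. As the expected midpoint is provisional, a separately analysed 250 mM series will check that dilution restores sensitivity. Flat curves will prompt a salt check before any dose increase.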